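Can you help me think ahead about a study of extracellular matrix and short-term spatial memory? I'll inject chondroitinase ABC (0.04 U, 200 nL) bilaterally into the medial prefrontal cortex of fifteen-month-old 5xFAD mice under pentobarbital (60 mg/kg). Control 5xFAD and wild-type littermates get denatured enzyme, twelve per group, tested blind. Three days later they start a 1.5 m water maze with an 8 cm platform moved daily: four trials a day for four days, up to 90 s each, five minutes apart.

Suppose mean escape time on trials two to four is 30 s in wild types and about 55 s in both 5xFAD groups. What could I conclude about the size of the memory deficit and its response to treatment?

With the platform moved daily, trial one measures searching without knowing the location, and short-term memory appears as the improvement on later trials. Escape time also depends on swimming speed, vision and search strategy, so the mean of trials two to four does not isolate memory.

That matters at fifteen months, when 5xFAD mice commonly have substantial motor impairment. As a rough illustration, the same 6 m path takes 30 s at 20 cm/s and 55 s at 11 cm/s. A smaller slowing would still explain part of your gap, and blinding cannot remove it. An 8 cm platform in a 1.5 m pool is also a hard target, so weak swimmers may often reach the 90 s limit, compressing any treatment benefit.

You could conclude that 5xFAD mice take about 25 s longer to escape and that chondroitinase did not detectably shorten that time. You could not take 25 s as the size of the memory deficit, or conclude that memory was unresponsive to treatment.

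Track swim speed, path length, floating and timeouts, and compare the saving in path length from trial one to trial two. Add visible-platform trials to check that the mice can see and reach the goal, and confirm matrix digestion with WFA staining. If a pilot shows poor swimming, use younger mice or a less physically demanding task, such as Y-maze novel-arm preference.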